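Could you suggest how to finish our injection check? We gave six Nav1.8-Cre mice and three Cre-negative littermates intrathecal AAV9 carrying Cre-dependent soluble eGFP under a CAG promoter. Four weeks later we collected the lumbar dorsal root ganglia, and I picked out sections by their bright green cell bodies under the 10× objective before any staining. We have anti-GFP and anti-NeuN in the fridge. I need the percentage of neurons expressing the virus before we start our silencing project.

Your eGFP is soluble and already bright in unstained cell bodies, so the antibodies you have will do the job. Protein-based counting becomes doubtful when each neuron holds very little tag, as can happen with a fluorescent fusion to a membrane channel such as GluCl. That calls for in situ hybridisation, but your reporter is plainly abundant.

Stain spaced sections for GFP and NeuN, chosen at regular intervals regardless of how green they look. Include the injected Cre-negative mice and a section without primary antibody. Image everything at the same settings, avoiding saturation. Outline neurons in the NeuN channel, measure GFP in each, and apply one background-based cutoff throughout. Score about 300 or more neurons per mouse and divide the GFP-positive number by the total.

Report the same fraction for the littermates as your measure of leak. Check that labelled cells are mostly small to medium, as expected for Nav1.8-Cre. The result describes this eGFP vector, so assess any later silencing construct in its own injected tissue.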